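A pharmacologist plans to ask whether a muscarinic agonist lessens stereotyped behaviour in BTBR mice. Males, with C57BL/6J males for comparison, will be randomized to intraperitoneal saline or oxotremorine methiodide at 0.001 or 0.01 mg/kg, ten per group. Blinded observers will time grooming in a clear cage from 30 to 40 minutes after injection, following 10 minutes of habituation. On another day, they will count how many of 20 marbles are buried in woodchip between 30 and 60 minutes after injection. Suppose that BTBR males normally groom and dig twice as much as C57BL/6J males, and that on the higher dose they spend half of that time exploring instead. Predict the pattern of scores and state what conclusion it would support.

Let's start with what could lower both scores. A muscarinic agonist can suppress movement, and a mouse sitting still neither grooms nor digs. To explain a halving, though, inactivity would have to replace much of that behaviour. Here we are supposing that the time goes into exploring, so the mice remain active and motor suppression doesn't explain the fall. Recording that exploration would let us show this.

Next we ask whether marble counts follow digging. An exploring mouse can kick woodchip over a few marbles, and counts level off near 20. But walking moves far less bedding than digging, so these effects should blunt the difference without erasing it.

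We therefore expect saline-treated BTBR males to groom about twice as long as C57BL/6J males and bury more marbles. At 0.01 mg/kg, their grooming should halve to about the C57BL/6J saline level, and burying should fall too, though not necessarily by half. The supposition doesn't fix the response to the lower dose or in C57BL/6J mice. This pattern supports the conclusion that the agonist acutely lessens stereotyped behaviour in BTBR males. It leaves the site of action open, particularly as this permanently charged compound enters the brain poorly.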